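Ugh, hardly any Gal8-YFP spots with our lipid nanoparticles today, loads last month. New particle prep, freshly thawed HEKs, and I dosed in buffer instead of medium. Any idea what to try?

My best bet is the buffer. Many lipid nanoparticles need ApoE from serum for uptake, so go back to medium with 10% FBS at last month's dose and timing.

Next I'd suspect the new prep, so check size by DLS and RNA encapsulation by RiboGreen, and remake it if it's aggregated or below about 80% encapsulated. Freshly thawed cells can also respond weakly, so give them two or three passages.

One plate should separate these. Compare old particles, if you have any, with new ones in both buffer and complete medium, and include 1 mM LLOMe for 30 to 60 minutes. Rescue by medium implicates the buffer, while failure of only the new particles implicates the prep. If even LLOMe gives no spots, check YFP expression and thaw another vial.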